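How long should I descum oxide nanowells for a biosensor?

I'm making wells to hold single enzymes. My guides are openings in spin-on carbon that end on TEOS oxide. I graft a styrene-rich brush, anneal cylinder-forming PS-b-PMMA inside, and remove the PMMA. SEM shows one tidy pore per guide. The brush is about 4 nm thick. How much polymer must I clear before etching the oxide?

Most people would etch just enough for the brush, but that could fall about tenfold short. A brush that makes carbon PS-wetting can leave TEOS PMMA-wetting. The floor then collects its own PMMA layer, whose attached PS blocks form a plug tens of nanometers thick under the pore. Top-down SEM misses it.

Measure the remaining polymer by cross-sectional TEM. Divide that thickness by your in-hole etch rate in directional oxygen plasma, add overetch, and confirm that enough mask will survive. Run that descum before etching the wells.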